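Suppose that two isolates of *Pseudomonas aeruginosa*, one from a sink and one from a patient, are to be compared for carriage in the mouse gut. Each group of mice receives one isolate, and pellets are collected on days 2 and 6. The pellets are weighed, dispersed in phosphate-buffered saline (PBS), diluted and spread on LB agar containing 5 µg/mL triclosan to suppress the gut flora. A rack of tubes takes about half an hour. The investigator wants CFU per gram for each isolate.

A colony count on selective agar depends on the liquid the cells were in beforehand. *P. aeruginosa* normally resists triclosan, but after about 30 minutes in PBS, many living cells fail to form colonies on LB-triclosan agar. Neither treatment alone has this effect. Cultures may lose a quarter to three quarters of their count, and fecal counts can be more than tenfold too low for one strain while remaining accurate for another. Two isolates carried equally well can therefore look very different. The loss also seems to vary with plating density, so no fixed multiplier repairs it.

The procedure should be changed as follows.

1. Keep the PBS and plate on Vogel–Bonner minimal (VBM) agar without triclosan, which selects by metabolism. If triclosan is required, use LB broth for every wash, homogenization and dilution, working quickly with cool samples to limit growth. This second route works for pure cultures but needs validating for feces.
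2. Homogenize each weighed pellet in 1 mL of the chosen liquid.
3. Transfer 20 µL into 180 µL serially, and plate several dilutions.
4. Calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams).
5. Confirm that counts fall about tenfold per dilution. If a confluent plate is followed by a nearly empty one, repeat on VBM.
6. Plate pellets from uninoculated mice to confirm that the flora is suppressed.

Before collecting samples, process three independent cultures of each isolate in both LB and PBS, with the real timing and temperature. Plate them on plain LB and the selective agar, divide the selective count by the plain count, and adopt a combination giving a ratio near one. This check matters because the evidence is limited, especially for feces. The mechanism is unknown, so saline or another buffer needs the same test.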